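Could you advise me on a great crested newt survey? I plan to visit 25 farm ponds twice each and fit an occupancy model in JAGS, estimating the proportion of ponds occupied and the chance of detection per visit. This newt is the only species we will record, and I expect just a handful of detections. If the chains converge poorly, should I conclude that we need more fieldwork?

Most people would first suspect thin data, and here they would be right. That instinct misleads for richness in data-augmented community models, where JAGS simulations with a Beta(0.001, 1) inclusion prior give their worst R-hat values when almost no species are missed. You have one species, with no augmented species or richness total. A few detections simply cannot separate scarce newts from elusive ones.

Plot the occupancy draws against the detection draws, looking for a long ridge, and extend the run. Since extra iterations add no information, budget for more visits per pond.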